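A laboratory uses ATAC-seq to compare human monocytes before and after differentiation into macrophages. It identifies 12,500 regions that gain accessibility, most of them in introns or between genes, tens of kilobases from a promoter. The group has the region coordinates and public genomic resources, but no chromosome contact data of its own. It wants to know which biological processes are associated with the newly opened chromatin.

**Question 1. Should each region go to its closest gene, or only to documented targets?**

Neither rule is sufficient alone. Like distal ChIP-seq peaks, accessible regions may control a gene several positions away, so distance can point to the wrong target. Yet many real enhancers have no documented target, and demanding one throws away their signal. The closest gene is right often enough to be worth keeping in those cases. Documented links improve enrichment reliably only when distance fills the gaps, so no region should be discarded for lack of a link.

**Question 2. How should the group carry out the analysis?**

First, allocate regions within 5 kb of a transcription start site to the closest gene, leaving them out only if the question is specifically about distal regulation.

Second, combine DNase hypersensitive sites and CAGE enhancers from many cell types, cutting out those promoter windows.

Third, retain the enhancers' native widths. Stretching them to 1 kb is far likelier to harm the result than improve it.

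Fourth, merge direct ChIA-PET contacts with CAGE expression and DNase signal correlations. A region overlapping an enhancer inherits all its targets. Merely sharing a CTCF loop does not count.

Fifth, allocate everything else to the closest start site, so that the map spans the entire genome.

Sixth, test gene sets with Poly-Enrich or another method that corrects for each gene's assigned length, using FDR < 0.05.

Pooled public contacts generally serve this purpose about as well as matched ones, so a new looping experiment is unnecessary.

**Question 3. What can the group conclude?**

It can nominate processes, and it can see how much they depend on the map by repeating the test with distance alone. The advantage is greatest for distal regions and shrinks once promoters are included. Individual pairings remain tentative, because the map recovers more true targets at the price of more false ones. Claims about a particular enhancer need stricter evidence from macrophages.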